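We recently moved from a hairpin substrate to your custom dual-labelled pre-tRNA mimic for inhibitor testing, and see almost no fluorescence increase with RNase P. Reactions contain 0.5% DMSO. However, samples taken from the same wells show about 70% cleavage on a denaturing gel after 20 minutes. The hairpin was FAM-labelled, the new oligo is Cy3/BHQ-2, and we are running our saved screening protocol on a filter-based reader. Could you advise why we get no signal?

The most likely cause is that your saved protocol is still using the FAM filters. The gel shows that RNase P is cleaving the substrate well, but FAM optics, typically 485 nm excitation and 520 nm emission, miss almost all the signal from Cy3, which peaks near 550 and 570 nm.

Please copy the protocol and change the following:

- Select a Cy3 or TAMRA filter pair, around 530 to 540 nm for excitation and 580 to 590 nm for emission, with passbands that do not overlap.
- Check the dichroic mirror, if fitted, as it may need changing separately. A cutoff near 560 nm is suitable.
- Reset the gain so that a fully cleaved sample reads about 80% of full scale, then keep it fixed.

For a quick test, read buffer alone, uncleaved substrate and a cleaved reaction with these settings. Your existing wells should work if they have been kept dark and have not dried out or received denaturant. A clear increase over uncleaved substrate confirms the diagnosis.

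If the difference remains small, digest the same concentration of substrate with RNase A, working away from your assay stocks, and compare:

- If the digest is bright but the RNase P reaction is dim, the cleaved fragments probably remain paired, holding Cy3 beside the quencher until the gel separates them. Heating with an excess of unlabelled competitor strand, then cooling, can give an endpoint reading, but continuous measurement may require moving a label.
- If both digested and uncleaved samples are bright, suspect detector saturation, free dye or poor quenching. Lower the gain first, then refold the substrate.
- If everything is dim, check the optics with any known Cy3 oligo. If that reads normally, send us your lot number, gel and raw readings.

Your 0.5% DMSO is very unlikely to matter. Once the signal is restored, reduce the enzyme or use the first 10 to 20% of cleavage, since measuring at 70% will understate inhibitor potency.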